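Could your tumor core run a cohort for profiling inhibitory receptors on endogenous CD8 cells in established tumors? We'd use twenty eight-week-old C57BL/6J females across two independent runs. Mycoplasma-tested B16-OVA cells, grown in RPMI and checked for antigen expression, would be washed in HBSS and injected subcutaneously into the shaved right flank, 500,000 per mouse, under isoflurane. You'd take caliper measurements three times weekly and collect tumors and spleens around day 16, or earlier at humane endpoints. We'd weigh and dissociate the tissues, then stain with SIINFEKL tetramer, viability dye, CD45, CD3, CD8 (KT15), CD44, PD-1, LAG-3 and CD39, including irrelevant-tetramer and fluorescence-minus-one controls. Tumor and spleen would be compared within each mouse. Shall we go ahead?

A tetramer-positive event is simply a cell that has retained fluorescent reagent, so I first wonder what besides a SIINFEKL-specific receptor could produce one. Dead cells and sticky myeloid cells are plentiful in B16 digests, but viability, CD45, CD3 and CD8 gating should remove most of them. Some CD8 antibodies, particularly 53-6.7, can promote nonspecific binding of H-2Kb tetramers. You have chosen KT15, which is well suited to avoiding that. If there were no specific response, staining should resemble the irrelevant tetramer, so you could recognize that outcome.

Could a real signal be hidden? B16-OVA can lose antigen, but you are checking the inoculum, and some loss during growth would not invalidate a description of the cells present. Melanin and tumor debris can alter background fluorescence, which the gating and fluorescence-minus-one controls help you judge. Dissociation can trim surface proteins if harsh proteases are used, but nothing here suggests that. Splenic tetramer-positive cells may be sparse, although a whole spleen supplies plenty of events, and CD44 identifies an antigen-experienced comparison population.

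I also consider that PD-1, LAG-3 and CD39 can reflect activation as well as exhaustion. That would matter if you were claiming dysfunction, but your aim is to profile expression. As for timing, 500,000 cells should usually give established tumors and an endogenous response by day 16. Some tumors may grow quickly or ulcerate, and your regular measurements and earlier humane collection allow for that while preserving the pairing with spleen.

I would go ahead as planned. I am fairly confident that the remaining risks are ordinary features of this model and are unlikely to mislead the comparison you want.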